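Dear colleague,

Read hastily, DNA from old dental plaque suggests that a gum bacterium recently picked up virulence genes. In fact, a sister species without those genes has been mistaken for it, especially in ancient samples. Whenever one population is replaced by another under the same heading, their differences look like a history of change.

That brings me to your proposal.

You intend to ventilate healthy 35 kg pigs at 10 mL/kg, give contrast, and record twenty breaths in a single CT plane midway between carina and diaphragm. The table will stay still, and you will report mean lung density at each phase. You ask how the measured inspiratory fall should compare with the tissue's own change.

Your heading is "the slice", and expiration and inspiration are your ancient and modern samples. As the diaphragm descends, some of the original lung leaves and more cranial lung replaces it. Unlike species, these tissues grade into each other, so you will need a gradient to separate their contributions.

You might expect the replacement to be airier, but only the nearest few millimetres count. In pigs, that stretch can get denser towards the hila, at about 3 HU/mm. I would therefore expect your measured fall to be too small, by perhaps 5–15 HU, and you could underrate how well the tissue inflates.

Other groups have had mixed results, so please check in your animals. Collect three adjacent slices during ventilation, remove large vessels and bronchi consistently, and calculate the inspiratory gradient. Multiply it by the caudal displacement from registered volume scans, and subtract that from your inspiration-minus-expiration value. If you cannot collect those data, describe the fall as a fixed-plane measurement that is probably conservative.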